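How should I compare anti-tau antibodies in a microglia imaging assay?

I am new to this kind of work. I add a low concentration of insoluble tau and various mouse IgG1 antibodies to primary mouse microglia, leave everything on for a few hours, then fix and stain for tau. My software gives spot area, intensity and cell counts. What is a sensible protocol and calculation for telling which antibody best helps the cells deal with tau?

Most people would start by picking whichever antibody puts the most tau in the cells. That can get the order backwards. Your microglia digest while they eat, and you only photograph the leftovers. An IgG1 that engages Fcγ receptors encourages lysosomal breakdown, so expect something like half the control staining. Take away receptor binding and staining can double, apparently because complexes keep arriving but are cleared badly. You should therefore score how far tau falls.

Use about 6 ng/ml tau without serum, and preincubate it with 0.01–10 µg/ml antibody at 37°C for 30–45 minutes. Set up untreated, tau-only and matched isotype wells alongside. Run a time course and pick a point where the control is comfortably above background. Simply stopping early does not guarantee that you are measuring uptake.

Stain with a non-mouse antibody that binds far from your candidates' sites. Take spot area above background per viable cell, divide it by the isotype value from the same preparation, and subtract the ratio from one. The best candidates score highest over the dose range in three preparations.

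Then challenge your winners, since an antibody could also keep tau out or hide it. Use an effectorless version, or give anti-CD16/CD32 from 1.5 hours ahead, working up to about 3 µg/ml. The signal should return and may overshoot, which is hard to explain by masking when the binding domains are identical.

Next, titrate chloroquine or bafilomycin A1 from an hour ahead, in wells with and without antibody. Recovery points to lysosomes, but ordinary turnover is blocked too, so it isolates neither the antibody's contribution nor uptake. Confirm arrival in acidic compartments with pHrodo-labelled antibody, including a no-tau control because cells swallow free antibody. If you care about entry itself, also assay tau disappearing from the medium.

The evidence here is slim, and IgG2 in BV2 cells can raise cellular tau. Let these controls settle the direction whenever you switch cells, isotype, tau dose or detection. A vanished epitope also proves neither full digestion nor efficacy in animals.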